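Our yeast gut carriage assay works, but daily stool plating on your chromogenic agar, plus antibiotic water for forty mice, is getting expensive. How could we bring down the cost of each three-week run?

Plate less often and on cheaper agar. Sampling on days 1, 3, 7, 10, 14 and 21 cuts 840 samples to 240 and usually captures the carriage curve. For a single known strain, use homemade YPD or Sabouraud with chloramphenicol, keeping chromogenic agar for baseline screening, the endpoint and odd colonies.

You can also fit a dilution series on one plate using 10 µL spots. Check this against your current method once, and keep spreading 100 µL for low counts, since spotting is less sensitive.

Antibiotics usually offer smaller savings. Mice drink roughly 4 to 6 mL daily, so fill bottles for the change interval plus a comfortable margin, and buy generic powder in bulk. Pilot any cheaper regimen first, because it could change carriage. If you use Candida glabrata, that pilot could include plain water: untreated C57BL/6 mice can carry low numbers for three weeks, though in some facilities they clear it within days.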